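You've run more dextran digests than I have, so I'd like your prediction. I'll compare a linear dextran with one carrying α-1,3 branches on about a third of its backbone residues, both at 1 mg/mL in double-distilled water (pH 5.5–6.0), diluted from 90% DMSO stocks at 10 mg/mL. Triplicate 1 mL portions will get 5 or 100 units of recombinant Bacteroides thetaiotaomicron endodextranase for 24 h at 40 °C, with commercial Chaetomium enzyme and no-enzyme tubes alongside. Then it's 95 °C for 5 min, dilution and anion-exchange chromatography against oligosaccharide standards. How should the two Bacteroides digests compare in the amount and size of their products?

The linear dextran should give far more small product, mainly isomaltose and other short isomalto-oligosaccharides with some glucose. The branched one should give much less, with a greater share of larger, branched oligosaccharides and a substantial resistant fraction.

The enzyme needs several consecutive, unobstructed α-1,6-linked residues in its binding cleft. With a branch on about every third residue, such stretches are scarce, so cuts will be few and concentrated wherever the branching is sparse. Going from 5 to 100 units should push the linear digest towards its smallest products, but it won't remove the obstruction in the branched one. Branched fragments may also elute between your linear standards, so their sizes will be approximate.

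I did wonder about the DMSO, since a tenfold dilution leaves 9%. Glycosidases commonly tolerate that with at most partial slowing, both substrates get the same amount, and even 5 units is a large excess for 1 mg over 24 hours. The linear dextran should be much more completely digested at either dose.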